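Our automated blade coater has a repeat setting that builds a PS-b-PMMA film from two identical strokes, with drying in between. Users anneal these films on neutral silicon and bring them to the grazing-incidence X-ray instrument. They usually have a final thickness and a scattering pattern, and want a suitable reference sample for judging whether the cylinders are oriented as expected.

1. Record thickness after each stroke, because additive readings suggest that the underlying coat remains.
2. Measure an annealed single-stroke reference. Layers apparently order individually before their interface heals, so matching only total thickness can mislead.
3. Predict how two reference layers would meet. Vertical cylinders may register, fuse and stay vertical through prolonged heating.
4. Run an equally annealed, full-thickness single coat, because this isolates the effect of layering.
5. Confirm with cross-sections, because the prediction is tentative and orientation alone does not establish continuity.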